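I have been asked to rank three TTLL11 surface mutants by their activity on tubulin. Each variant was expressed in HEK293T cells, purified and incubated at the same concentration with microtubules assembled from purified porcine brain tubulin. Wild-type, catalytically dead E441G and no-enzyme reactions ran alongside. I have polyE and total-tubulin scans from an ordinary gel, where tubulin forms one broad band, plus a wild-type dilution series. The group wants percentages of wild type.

Can I measure that broad band as a whole? I would hesitate with lysates of TTLL11-transfected HEK293T cells. PolyE recognises glutamate chains on any protein, and in those cells TTLL11 modifies an unidentified substrate that runs between α- and β-tubulin. It stays modified when microtubule binding is impaired, so a wide box flatters binding mutants. There I would have to find β with its own antibody and leave the middle band out.

Here, however, the cells only supplied the enzyme. The reactions contained purified TTLL11 and purified tubulin, so the cellular substrate should not be contributing. One box around tubulin answers the question, and the existing scans will do.

1. I will use the dilution series to confirm that the samples fall within the linear range in both channels.
2. I will draw an equally sized box around the whole tubulin band in every lane and subtract local background.
3. I will divide polyE intensity by total-tubulin intensity to obtain R for each reaction.
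4. I will take the no-enzyme reaction as the baseline. This matters because brain tubulin is already heavily glutamylated. Every tube started with the same tubulin, so subtraction deals with that signal. E441G should sit close to this baseline, and wild type must rise clearly above it for the percentages to be useful.
5. I will calculate 100 × (R_mutant − R_no-enzyme)/(R_wild-type − R_no-enzyme), using controls from the same membrane. Enzyme concentrations were matched, so no expression adjustment is needed.
6. I will rank the mutants by that percentage, treating close values as unresolved unless repeat reactions separate them.

I will label the result as glutamylation of total tubulin relative to wild type under these reaction conditions, and go ahead with the densitometry today.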